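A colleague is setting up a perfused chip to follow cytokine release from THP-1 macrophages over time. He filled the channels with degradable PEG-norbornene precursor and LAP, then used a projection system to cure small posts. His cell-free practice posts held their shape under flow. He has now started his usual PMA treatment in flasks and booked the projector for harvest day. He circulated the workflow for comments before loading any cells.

He should load the chip from his untreated suspension stock and make the macrophages within the posts. Projected light drives the same radical chemistry as a flood lamp. THP-1 cells already differentiated on plastic can lose viability under conditions that leave monocytes healthy, perhaps through sensitivity to those radicals. Neither well-formed posts nor a good count at harvest would warn him.

The revised sequence is to pattern monocytes at 5 million/mL, flush out uncured precursor, and supply RPMI with 10% serum and 200 nM PMA for 72 hours. At least two thorough washes and a change to PMA-free medium should precede stimulation. The flasks he has started can provide reference macrophages.

This is a sensible default, although reports from different groups conflict and his chip may behave differently from cast gels. He should take live/dead confocal stacks on days 1, 3, and 7, then compare CD11b and CD68 in collagenase-released cells against the flask cells and a chip given no PMA. Cytokines in the outflow should be normalized to living cells.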